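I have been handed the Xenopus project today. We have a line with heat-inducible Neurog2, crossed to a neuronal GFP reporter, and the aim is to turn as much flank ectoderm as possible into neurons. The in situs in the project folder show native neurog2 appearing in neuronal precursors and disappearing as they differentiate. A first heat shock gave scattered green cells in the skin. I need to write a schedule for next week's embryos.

Most people would shock again every twelve hours to catch the stragglers. But this factor normally acts briefly, and repeating it might erase the response. With Etv2 in zebrafish muscle, one shock gives robust ectopic kdrl:GFP, while four, twelve hours apart, give essentially none, although kdrl is its target. Neurog2 may differ, so I will compare one, two and four shocks at matched starting and imaging ages, alongside heated siblings lacking the inducible transgene. Since cultured human cells can convert under days of continuous ETV2, I will also try continuous induction, with and without withdrawal.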